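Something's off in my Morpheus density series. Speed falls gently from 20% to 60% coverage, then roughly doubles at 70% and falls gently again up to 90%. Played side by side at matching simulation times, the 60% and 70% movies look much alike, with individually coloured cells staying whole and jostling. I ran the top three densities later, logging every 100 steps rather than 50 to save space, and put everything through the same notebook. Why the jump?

Your notebook is almost certainly treating frames 100 steps apart as though they were 50 steps apart. That would roughly double the calculated speeds from 70% onwards, exactly where the logging changed, while leaving the movies looking alike.

1. Check the speed calculation for a hard-coded interval of 50, or a displacement per row with no division by time. Divide by the difference in the logged time column instead, after sorting by cell ID and time.
2. Confirm the cause by keeping every second time point from the 60% run and passing it through the unchanged notebook. Its speed should jump to around the 70% value.
3. For the final plot, subsample all the earlier runs to 100 steps and use the corrected calculation. Fixing the divisor alone can leave a small downward step, because less frequent sampling misses some of the jostling. You do not need to rerun anything.

If a jump survives, compare the XML files from the two batches for other edits, particularly temperature, motility strength and MCSDuration, and run 60% with the later file.

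Recalculate anything else that depends on frame spacing too, including turning angles, persistence times, mean squared displacement and smoothing windows, and state the 100-step sampling interval alongside the speeds.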